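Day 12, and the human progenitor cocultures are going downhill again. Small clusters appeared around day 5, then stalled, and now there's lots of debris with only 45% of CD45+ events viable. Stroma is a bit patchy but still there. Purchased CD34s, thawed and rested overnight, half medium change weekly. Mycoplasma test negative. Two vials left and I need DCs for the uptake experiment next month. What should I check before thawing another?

I'd suspect failing stroma first, since clusters formed and then stalled. Plate feeders alone in your coculture medium for two weeks. If they thin out, use fresh low-passage cells and recheck the serum and any irradiation or mitomycin dose.

Next is cytokine shortage. Use fresh FLT3L (typically 100 ng/mL), with SCF and GM-CSF around 20 and 10 ng/mL, and feed twice weekly at double concentration in the replacement half. Move some surviving cells onto fresh stroma and refeed others in place. Recovery only after transfer implicates the feeders, while recovery in both suggests feeding.

Also check the overnight rest included cytokines, and the CD34 source, since adult cells yield less than cord. Non-mobilized blood progenitors can struggle on OP9-only stroma, though not in every lab. If that's your combination, test irradiated human marrow mesenchymal stromal cells and OP9-hDLL1 at 3:1 alongside it.

Then thaw just one vial, allowing three weeks. As backup, monocyte-derived DCs take six days, if subset doesn't matter.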